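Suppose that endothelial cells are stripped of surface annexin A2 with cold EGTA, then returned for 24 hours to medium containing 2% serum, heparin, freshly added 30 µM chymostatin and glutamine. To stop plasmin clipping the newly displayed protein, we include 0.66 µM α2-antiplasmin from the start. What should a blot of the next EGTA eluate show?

The plan counts on one inhibitor to abolish a product, which fails whenever something else can make a similar product. Bacteria engineered to insert phosphoserine, for instance, can go on yielding full-length protein when insertion fails, because an ordinary amino acid fills the gap.

Such a substitute has to be free to act. In serum-containing endothelial cultures, it normally is. A chymotrypsin-like activity, probably from the serum, can make most of the 33 kDa annexin A2, while plasmin makes a fragment of nearly the same size. This medium, however, already contains enough chymostatin to suppress that activity, so α2-antiplasmin closes the remaining route.

Expect a strong 36 kDa band with very little beneath it. Run the experiment as written, probing with a C-terminal antibody beside lysate of stripped cells to mark the full-length position.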